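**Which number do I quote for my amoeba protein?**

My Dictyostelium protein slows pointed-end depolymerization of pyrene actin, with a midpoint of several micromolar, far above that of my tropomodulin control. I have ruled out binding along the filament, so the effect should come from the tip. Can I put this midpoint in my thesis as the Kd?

**Best answer**

Call it a half-maximal inhibitory concentration for subunit loss. Even a pure end binder may block addition at around a hundredfold lower dose, so yours could rival tropomodulin. That behavior is known from just one family, so test it.

Grow barbed-end-capped seeds in 2 µM pyrene actin, titrating each protein from a few nanomolar upward, because micromolar doses might all saturate. Fit initial slopes, relative to control, to r = 1 − A·c/(K + c), where c is dose and A is maximal inhibition. Quote this K as an apparent Kd alongside your existing number. True affinity needs a direct binding assay.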